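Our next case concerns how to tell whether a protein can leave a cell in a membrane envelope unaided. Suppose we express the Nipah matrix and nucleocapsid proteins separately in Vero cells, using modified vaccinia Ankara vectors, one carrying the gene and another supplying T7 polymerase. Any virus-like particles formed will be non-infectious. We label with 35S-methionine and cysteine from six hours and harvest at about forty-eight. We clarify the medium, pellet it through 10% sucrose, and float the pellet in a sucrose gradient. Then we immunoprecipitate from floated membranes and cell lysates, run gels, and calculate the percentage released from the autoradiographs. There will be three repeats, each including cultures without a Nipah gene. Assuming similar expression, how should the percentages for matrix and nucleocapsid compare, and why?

We should expect a clearly higher percentage for matrix, with nucleocapsid at or near background. Matrix binds the inner face of the plasma membrane and assembles into a lattice that bends it outwards, so it can leave in an envelope. Those particles pellet through the cushion and then float because they contain lipid. Nucleocapsid assembles on RNA in the cytoplasm and has no budding activity of its own. Any that spills from dead cells may pellet, but without membrane it will not float.

We might wonder whether the vaccinia vector, by disturbing the cells, could itself drive release. To erase the difference, it would have to package cytoplasmic protein into membranes about as efficiently as matrix buds. That is unlikely, since this attenuated strain assembles poorly in most mammalian cells and incidental vesicles sample little cytoplasm. Both cultures also receive the same vector system, so nucleocapsid shows us how much nonspecific release occurs. We can read the excess of matrix over that baseline as budding without other Nipah proteins.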